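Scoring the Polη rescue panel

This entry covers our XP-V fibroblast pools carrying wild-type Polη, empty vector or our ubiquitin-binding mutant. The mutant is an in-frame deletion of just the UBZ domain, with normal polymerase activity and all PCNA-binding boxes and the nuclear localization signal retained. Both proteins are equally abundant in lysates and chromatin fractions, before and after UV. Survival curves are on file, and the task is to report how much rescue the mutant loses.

1. Check the allele. UBZ point mutants can load poorly onto chromatin and rescue worse than nuclear Polη lacking the domain, exaggerating the need for ubiquitin binding. Our mutant has no altered domain left and loads normally, so the usual comparison applies.

2. Read each pool's dose at 37% survival, so that all curves are compared at one endpoint.

3. Calculate (wild type − mutant)/(wild type − vector), which scales the defect to full rescue.

4. Report this as rescue lost without the UBZ when PCNA binding is intact, since that is the background tested.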